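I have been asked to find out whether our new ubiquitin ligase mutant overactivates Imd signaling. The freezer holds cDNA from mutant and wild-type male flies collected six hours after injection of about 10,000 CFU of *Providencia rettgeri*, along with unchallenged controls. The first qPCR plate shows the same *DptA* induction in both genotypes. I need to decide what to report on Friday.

I should measure *Attacin D* before reporting anything, calculating 2^(−ΔΔCt) against infected wild type. At this dose and time, Diptericins can completely miss a lost negative regulator, whereas *AttD* depends on Imd alone and can still rise. *Defensin* is no substitute, because its Toll input here can hide a repressor of Relish-only transcription. These dependencies shift with the stimulus, so another challenge would need fresh validation. Results from other labs are mixed, so I will also check that infected *pirk* mutants exceed wild type for *AttD* before trusting a negative.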